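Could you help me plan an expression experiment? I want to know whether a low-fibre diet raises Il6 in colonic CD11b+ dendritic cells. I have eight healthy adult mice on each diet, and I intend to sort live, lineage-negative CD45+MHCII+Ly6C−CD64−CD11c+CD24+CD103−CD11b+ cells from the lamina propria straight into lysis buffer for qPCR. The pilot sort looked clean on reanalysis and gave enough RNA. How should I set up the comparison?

Change the sort first, because lysed cells cannot be regated. In colon, about 30% of that gate is CD14+, comprising true dendritic cells (DCs) and atypical macrophages lacking CD64, F4/80, CD88 and CX3CR1. These macrophages express abundant Il6, so a shift in their numbers could masquerade as induction in DCs. Dumping CD14 would remove them, but would also discard a Th17-inducing DC subset.

1. Add CD14 and CD26, keeping both out of the dump channel.
2. Plot them against each other within your final gate. Set boundaries with staining controls, taking CD103+ DCs as CD14−CD26+ and conventional macrophages as CD14+CD26−.
3. Sort three tubes: CD14−CD26+ conventional DCs, CD14+CD26+ colon-specific DCs and CD14+CD26− macrophages.
4. Compare normalized Il6 between diets within each population, with the mouse as the replicate, and record each population's frequency.

Take the same colon region throughout, since these subsets vary along its length. The assignments rest on limited steady-state evidence, so check cytospins from a spare sort. DCs should look dendritic and macrophages vacuolated.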